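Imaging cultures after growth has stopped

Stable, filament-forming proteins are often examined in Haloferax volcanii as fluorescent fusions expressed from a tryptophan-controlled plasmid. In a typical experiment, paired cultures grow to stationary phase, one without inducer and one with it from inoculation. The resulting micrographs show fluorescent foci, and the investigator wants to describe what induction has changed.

Measure spot number, size and background-subtracted intensity at identical, unsaturated settings, because the proportion of cells with foci can be the same in both cultures. Stationary-phase leakage gives several small spots, while even mild continuous induction typically gives one roughly ten times brighter. Next, dilute each culture into its own fresh medium and image at 0, 6, 12 and 18 hours. Uninduced spots should clear in about 12 hours. Bright foci that remain are probably aggregates, so lower or shorten induction. These figures come from one fusion and need checking for others.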